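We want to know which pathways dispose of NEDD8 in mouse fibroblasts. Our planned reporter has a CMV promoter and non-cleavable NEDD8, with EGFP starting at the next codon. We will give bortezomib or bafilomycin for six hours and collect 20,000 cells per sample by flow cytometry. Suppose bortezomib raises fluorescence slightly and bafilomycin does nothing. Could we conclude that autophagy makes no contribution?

Your conclusion would rest on light reporting the amount of a protein whose fluorescent domain is pressed against another domain. A tag shines only after it folds and matures, and a close neighbour may hinder either step. Molecules can then pile up without being counted.

Here the neighbour is NEDD8, and the uncounted molecules are those your inhibitors save. You would underestimate the proteasome's contribution and could overlook autophagy altogether, since blocking it can double the protein while fluorescence stays flat.

So no, you couldn't. Non-cleavable NEDD8 joined directly to EGFP's N-terminus is nearly dark in mammalian cells, probably through faulty folding or maturation. Insert an eight-residue spacer, which can restore fluorescence while keeping degradation fast. Then force accumulation in your fibroblasts with 10 µM MLN7243, a ubiquitin E1 inhibitor, for two to three hours. Divide the gain in mean fluorescence by the gain in band intensity on a GFP blot, and compare with a known fluorescent, destabilized GFP. Even if the two agree, confirm any negative bafilomycin result by blotting.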